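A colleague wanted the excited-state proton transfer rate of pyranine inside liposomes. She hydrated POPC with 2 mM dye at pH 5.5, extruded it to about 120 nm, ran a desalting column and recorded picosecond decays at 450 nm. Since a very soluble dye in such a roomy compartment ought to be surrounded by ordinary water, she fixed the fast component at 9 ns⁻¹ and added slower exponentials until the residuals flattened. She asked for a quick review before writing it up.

The fast rate needs to float. Expect trapped pyranine to transfer its proton at roughly half the bulk rate, a difference her extra exponentials could absorb. The compartment's size reassures only if dye spreads evenly. Inside, millimolar dye faces tens of millimolar inner-leaflet lipid, so even weak association could matter.

She should refit the initial decay, including the instrument response, starting at 5 ns⁻¹ with bounds of 2 and 12 ns⁻¹. The result is an effective rate, since free and associated dye may both contribute. The recombination tail needs separate treatment, using p(t) ∝ I(t)exp(t/τ) with τ ≈ 5.5 ns.

She should then measure free dye, unfiltered liposomes and freshly filtered liposomes at matched buffer and pH. Only the last should be markedly slower, because external dye masks the effect. If it still gives 9 ns⁻¹, she should check for leakage or poor separation.

The evidence for this starting value is thin, and binding is inferred. Measuring anisotropy and varying dye loading and salt would test the explanation. Any claim about surface proton transfer would require a lipid-tethered probe.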